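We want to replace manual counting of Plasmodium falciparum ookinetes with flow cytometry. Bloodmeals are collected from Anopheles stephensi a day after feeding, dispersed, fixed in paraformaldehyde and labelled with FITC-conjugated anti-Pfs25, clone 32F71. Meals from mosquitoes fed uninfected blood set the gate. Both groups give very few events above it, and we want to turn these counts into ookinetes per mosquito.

Gated events equal background plus ookinetes recovered times the fraction labelled. Uninfected meals measure only background, so they look the same whether labelling works or fails. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, so that fraction may be zero even in heavy infections.

Measure it before converting anything. Split known infected material, stain one half unfixed and the other fixed, and compare them microscopically within containment. If fixation removes the signal, count air-dried smears fixed for two minutes in ice-cold acetone, or validate another antibody for the cytometer.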